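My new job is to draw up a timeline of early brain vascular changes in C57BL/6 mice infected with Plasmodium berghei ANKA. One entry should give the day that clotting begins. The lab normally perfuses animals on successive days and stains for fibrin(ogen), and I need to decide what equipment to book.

A blank slide would not settle that entry. In IL-10 knockouts with P. chabaudi, live recordings show coagula flowing through the cortex on day 3, when perfused sections give no clear answer. I don't know whether ANKA has such a phase, so I should look.

That means giving fluorescent fibrinogen, then filming superficial vessels through thinned skull in anaesthetised infected and uninfected mice, for 15–45 minutes each. The earliest excess over controls will be my estimate of onset. I'll book the two-photon microscope from the first day after infection and use sections for later, settled thrombi.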